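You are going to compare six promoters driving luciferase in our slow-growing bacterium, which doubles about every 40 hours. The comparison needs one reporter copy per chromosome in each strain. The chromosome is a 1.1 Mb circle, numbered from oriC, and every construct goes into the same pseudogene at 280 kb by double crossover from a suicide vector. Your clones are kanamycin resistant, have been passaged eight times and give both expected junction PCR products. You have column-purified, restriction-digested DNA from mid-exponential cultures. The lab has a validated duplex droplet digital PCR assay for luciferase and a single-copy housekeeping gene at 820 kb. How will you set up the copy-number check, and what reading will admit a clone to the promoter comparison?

The assay counts luciferase molecules against housekeeping molecules, so we first need to know what ratio one reporter per chromosome should give. In growing bacteria, genes near the origin are copied earlier and can outnumber distant ones by up to twofold or more. With mid-exponential cultures and loci at 280 and 820 kb, that looks like a concern.

But the chromosome is a circle, and replication normally runs both ways. The reporter lies 280 kb from oriC in one direction. The reference lies 1,100 minus 820, also 280 kb, in the other. The forks should reach them at about the same moment, so the expected ratio is one, however much of the 40-hour cycle replication occupies. Modestly unequal fork speeds would shift it only slightly. There is no reason to regrow the cultures or design a new reference.

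Could leftover suicide vector inflate the count? It cannot replicate, and eight passages at even tenfold each dilute it a hundred millionfold. Several chromosomes per cell would not matter either, since they multiply both targets equally.

Extra integrated copies are the real reason for testing. A tandem insertion can preserve both junctions and kanamycin resistance, as can a second insertion elsewhere. Either should give a ratio near two or higher, provided digestion separates the copies so that they enter droplets independently. A culture retaining many unmodified chromosomes would instead read below one.

Those differences are large beside the counting noise. With about fifteen thousand droplets and several thousand positives per target, sampling error in the ratio is only a few percent. Pipetting error largely cancels because both targets share a well.

I would run the validated duplex on the DNA you already have, in duplicate wells at roughly half a reference copy per droplet. Admit a clone when its luciferase to reference ratio lies between 0.8 and 1.2, with the confidence interval inside that range. Beforehand, confirm from the construct maps that the enzyme cuts between any tandem copies and spares both amplicons. Together with your junction results, that reading would make me very confident of one correctly placed reporter per chromosome.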